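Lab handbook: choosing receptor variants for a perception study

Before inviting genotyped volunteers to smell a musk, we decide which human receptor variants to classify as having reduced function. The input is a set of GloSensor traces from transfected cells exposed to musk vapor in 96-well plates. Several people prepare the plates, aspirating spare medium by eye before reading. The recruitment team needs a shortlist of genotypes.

Classify variants only from wells read in a measured 50 µL of medium.

1. Repeat plates that were aspirated by eye. Although shallower liquid shortens diffusion, a well left with 20 µL can lose about two thirds of its peak, making a normal variant look impaired.
2. Give variants, reference receptor and unstimulated controls identical volumes, so that pipetting cannot decide who gets recruited.
3. Subtract the unstimulated traces, then shortlist variants whose peaks consistently fall below the reference.
4. Check other volumes when changing setups, because 50 µL is a starting point with limited support.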